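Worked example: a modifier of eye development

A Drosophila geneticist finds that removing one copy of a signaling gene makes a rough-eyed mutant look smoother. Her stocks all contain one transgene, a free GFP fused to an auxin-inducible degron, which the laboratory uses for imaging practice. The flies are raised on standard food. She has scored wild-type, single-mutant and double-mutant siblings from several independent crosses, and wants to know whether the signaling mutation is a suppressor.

An unused degron deserves attention when it is attached to a protein that influences the phenotype. The tag alone may reduce that protein enough to rescue a mutant while sparing normal animals. In these flies it is attached only to GFP, which has no role in eye patterning, and every fly protein is untagged. The usual sibling comparison is therefore appropriate. Subtract the smooth-eyed fraction of the original mutant from that of the double mutant, estimate uncertainty across crosses, and interpret a reproducible increase as suppression.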